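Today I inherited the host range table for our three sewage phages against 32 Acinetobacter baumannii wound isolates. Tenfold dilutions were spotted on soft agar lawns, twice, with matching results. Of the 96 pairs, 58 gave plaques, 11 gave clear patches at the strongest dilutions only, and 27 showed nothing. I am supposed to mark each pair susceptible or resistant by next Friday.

I can sign off 58 pairs. The other 38 are open, because a phage that does nothing on agar may multiply in broth, and a clear patch can arise with or without progeny. Matching duplicates just share that bias. Growth curves won't settle it, since replication needn't dent turbidity.

So I need to count progeny, using an isolate on which each phage already plaques well. Titrating on the doubtful isolate would recreate my problem.

For each open pair, I'll shake triplicates at 37°C: 6 ml LB, overnight culture at 1:100, phage at 10^4 PFU/ml. I'll run three days with daily 1:100 transfers, filtering and titrating before each transfer and at the end. Alongside go a known host, phage alone for carryover, and bacteria alone for prophages or inhibitors.

Two transfers leave about 1 PFU/ml of input, and a 5 µl spot detects 200. Titres staying well above carryover, with clean controls, go in a separate column as "replicates in liquid". Disappearance, while the known host amplifies, becomes "no infection detected". Late or lone positives could be mutants, so I'll repeat those from stock.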